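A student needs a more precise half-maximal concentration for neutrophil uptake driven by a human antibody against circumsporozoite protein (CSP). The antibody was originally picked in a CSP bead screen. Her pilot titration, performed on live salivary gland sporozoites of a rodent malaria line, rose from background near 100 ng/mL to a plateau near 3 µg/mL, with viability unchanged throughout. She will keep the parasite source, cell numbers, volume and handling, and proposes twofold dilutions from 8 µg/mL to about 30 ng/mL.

The choice of doses follows from how uptake arises. Antibody binds the target, bound antibody engages Fc receptors, and the response eventually saturates. A convenient description is U = B + A × Cʰ ÷ (Mʰ + Cʰ), where B is background, A is the maximal increase, C is concentration, h is steepness and M is the midpoint.

M depends on the target and handling as well as the antibody. It therefore transfers poorly from coated beads to live sporozoites, which potent antibodies can opsonize at a few ng/mL, far below the bead detection floor.

Here the pilot already used live sporozoites under the intended conditions. No change of target separates the two experiments, so M should still lie between 0.1 and 3 µg/mL.

Estimating B requires low doses, estimating A requires saturating doses, and estimating M and h requires points between them. Her nine dilutions supply all three. She should run them in replicate with a no-antibody control, confirm viability at 8 µg/mL, and fit the equation to obtain M with a confidence interval.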